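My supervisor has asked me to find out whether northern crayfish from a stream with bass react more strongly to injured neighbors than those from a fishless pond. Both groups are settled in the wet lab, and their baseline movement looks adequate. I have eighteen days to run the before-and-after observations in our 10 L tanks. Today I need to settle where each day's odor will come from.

Eighteen fresh donors would mean eighteen different stimuli, each tied to a date. I only need three, covering both sexes, since their wound rinse should survive about a month at −20°C. I will collect 100 mL from each, filter and mix it, and freeze daily tubes at once. Each thawed tube gets diluted tenfold and used within about 3.5 hours, at 20 mL per tank. Because other labs report uneven results after freezing, I will intersperse water trials and check that cue keeps causing the larger drop in movement.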